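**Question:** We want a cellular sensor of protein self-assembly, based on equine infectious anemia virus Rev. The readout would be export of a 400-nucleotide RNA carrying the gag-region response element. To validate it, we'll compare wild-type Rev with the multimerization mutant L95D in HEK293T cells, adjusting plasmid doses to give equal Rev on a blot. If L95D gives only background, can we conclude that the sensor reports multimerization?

**Best answer:** Most people would ask whether the mutant is simply scarce, but matching protein levels covers that.

I'm more concerned that the validation hangs on one alteration whose other consequences go unmeasured. A protein uses the same structure for several tasks, so damage spreads, and the task you were thinking about looks indispensable. In the enzyme AMPK made in bacteria, for instance, replacing one cysteine also removes a phosphate that supports a drug-binding pocket elsewhere. A working enzyme can then appear broken.

With L95D, the extra loss is nuclear localization, even though the residue lies far from the known localization signal. It gives background even on transcripts that tolerate poor multimerization, and yours is likely to be one, since dependence tends to be weakest on short RNAs. You could end up certifying a sensor that barely responds to assembly.

So that result wouldn't support your conclusion. Use L95D with an SV40 nuclear localization signal at its C-terminus, or E109K, which is milder and localizes normally. I'd choose E109K here, because the fusion restores localization only partly, leaving small drops hard to interpret. Verify its location by staining and its reduced self-association by proximity ligation. Then test your RNA beside a version extended to about 1,200 nucleotides, keeping the product and single response element unchanged. Accept only a transcript whose own deficit clearly exceeds that of the short one.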